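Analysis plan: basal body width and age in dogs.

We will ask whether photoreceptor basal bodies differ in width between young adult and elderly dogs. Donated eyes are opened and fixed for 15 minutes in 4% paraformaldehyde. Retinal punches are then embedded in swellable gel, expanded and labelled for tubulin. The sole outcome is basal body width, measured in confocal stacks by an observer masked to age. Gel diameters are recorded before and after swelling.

The outcome is confined to the basal body, which keeps its structure after brief fixation. Canine retina needs the longer schedule of 3 hours in 4% paraformaldehyde and 24 hours in 2% when outer segments must also survive expansion. Their shape enters none of our measurements, so the 15-minute fixation stands.

Each width will be divided by its gel's expansion factor, calculated as final diameter over initial diameter. We will average the corrected widths within each dog and report the difference between age groups with a confidence interval.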